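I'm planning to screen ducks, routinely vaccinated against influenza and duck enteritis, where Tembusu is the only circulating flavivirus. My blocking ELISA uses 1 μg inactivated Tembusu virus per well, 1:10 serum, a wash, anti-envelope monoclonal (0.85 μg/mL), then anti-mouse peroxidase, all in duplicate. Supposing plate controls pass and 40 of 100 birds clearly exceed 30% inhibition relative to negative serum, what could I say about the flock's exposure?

Your ducks will have plenty of antibody against influenza and duck enteritis virus, so it is fair to ask whether that could block the monoclonal. It would have to bind at or near the Tembusu envelope epitope and stay there through the wash, strongly enough to remove over 30% of the signal. Those viruses are an orthomyxovirus and a herpesvirus, unrelated to Tembusu, so that is unlikely. Vaccine-induced antibodies to egg or cell components might bind impurities in the coating, but should do little to an envelope-specific monoclonal. Washing away the serum also removes most opportunity for direct interference with the detecting antibodies.

Antibodies to another flavivirus would be a more credible source of blocking, because some envelope epitopes are shared. With Tembusu the only one circulating, however, that cannot reasonably explain 40 clear positives.

Genuine Tembusu antibody can also come from vaccination or the mother. Your stated vaccination programme does not include Tembusu, and maternal antibody would matter only if you sampled ducklings in their first few weeks.

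You could therefore report that 40% of the sampled birds are Tembusu seropositive, indicating substantial previous exposure in the flock. If the sample is representative, the apparent flock seroprevalence is 40%, with a 95% confidence interval of roughly 31–50%, before adjustment for assay sensitivity and specificity. The routine vaccinations give you no good reason to discount it. The result does not date the infections or establish current shedding or protection, and very recently infected birds may still test negative.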